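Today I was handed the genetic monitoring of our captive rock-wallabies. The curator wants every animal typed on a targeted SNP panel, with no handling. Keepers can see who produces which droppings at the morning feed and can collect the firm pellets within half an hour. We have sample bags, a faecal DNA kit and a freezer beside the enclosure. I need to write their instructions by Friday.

The decision that matters most falls to the keepers. If they bag and freeze pellets for me to shave, I could lose more than half the panel despite the freshness. Rinsing the surface cells into lysis buffer first should do far better, probably because it samples the whole coating and leaves most plant matter and inhibitors behind.

So I'll replace the bags with wide tubes containing the kit's starting volume of lysis buffer. My instructions will be to add one pellet straight away, cap it, shake without breaking it, and lift it out. I'll underline the shaking, because a passive soak achieves little. The liquid goes into the −20°C freezer, and I'll feed it directly into the extraction within a month.

Support for this comes from koalas, so I need a wallaby pilot. I'll vary shaking time and force on pellets from the same individuals, divide uncalled loci by panel loci for each sample, and check that duplicate pellets give matching genotypes. Then every keeper gets the same routine.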